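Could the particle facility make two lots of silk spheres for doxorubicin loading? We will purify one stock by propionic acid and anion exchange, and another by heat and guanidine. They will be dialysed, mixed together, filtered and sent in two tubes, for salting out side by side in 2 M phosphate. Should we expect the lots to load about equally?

Two purification routes feeding an assembly step made me pause, since chains with the same sequence can build different particles, probably because their earlier treatment affects packing. Acid-extracted silk spared guanidine can give spheres about twice as negative as heat/guanidine silk, with around 1.7 times the doxorubicin loading, despite being less negative in solution.

For that to separate your lots, however, the tubes would have to hold material with different histories. You are mixing the stocks before dividing them, so whatever each route contributes goes equally into both.

Expect equal loading within ordinary preparation scatter. We will add one volume from each tube to ten of 2 M potassium phosphate at pH 8, and you can load the lots as usual and treat them as replicate preparations.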